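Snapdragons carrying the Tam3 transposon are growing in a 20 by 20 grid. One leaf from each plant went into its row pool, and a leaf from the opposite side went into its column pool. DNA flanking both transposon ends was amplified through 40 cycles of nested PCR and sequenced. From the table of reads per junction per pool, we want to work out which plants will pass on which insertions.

Model the reads from junction j in pool p as

R(j,p) ∝ D(p) × A(j,p) × e(j)^n,

where D is pool depth, A is template abundance, e is relative amplification efficiency and n is cycle number.

Each junction has its own flank, and so its own e. Since 0.89^40 ≈ 0.01, a modest handicap costs a hundredfold. That swamps genotype and can erase one end despite deep sequencing. Requiring both ends or heterozygote-like abundance therefore discards real insertions.

Now divide one junction's row count by its column count. The efficiency term cancels. Multiplying each count by (mean pool total / that pool's total) removes D, leaving roughly A(row)/A(column). This is near one for a germinal insertion, whereas a somatic sector should reach only one leaf.

The rule follows. Map both ends to one coordinate, sum them even if one is zero, and normalize. Call sites exceeding a low floor, set from background in unrelated pools, in exactly one row and one column. Tolerate occasional tenfold differences between those pools, and confirm inheritance in progeny.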